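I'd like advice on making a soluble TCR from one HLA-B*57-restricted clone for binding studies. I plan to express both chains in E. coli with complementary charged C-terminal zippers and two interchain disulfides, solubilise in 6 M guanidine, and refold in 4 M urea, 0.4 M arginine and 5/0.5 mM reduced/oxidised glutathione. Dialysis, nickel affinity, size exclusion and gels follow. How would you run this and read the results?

Each chain starts in inclusion bodies and can end up as precipitate, soluble aggregate, free chain, homodimer or the desired heterodimer. Most of the loss will probably occur during dilution and dialysis, which costs yield without invalidating what survives. Nickel then captures anything carrying the tag, so wrong partners can follow the product. Complementary zippers disfavour homodimers, and size exclusion removes aggregates and most free chain, although a homodimer could coelute.

The other concern is that zippers and disulfides could hold together chains whose binding site is misfolded. However, these additions sit at the constant domains and C termini, far from the binding loops, and your glutathione mixture allows incorrect disulfides to reshuffle. Badly folded chains also tend to aggregate and be removed. Some inactive material is plausible, but a wholly inactive or newly nonspecific receptor is unlikely to result from this design.

I would go ahead. Wash the inclusion bodies, solubilise them in guanidine with a little DTT, and dilute roughly equimolar chains into cold refolding buffer at about pH 8, aiming for roughly 30–60 mg/L total protein. Keep DTT carryover well below the oxidised glutathione concentration. After one to three days, dialyse thoroughly, since arginine, thiols and any EDTA impair nickel capture. Clarify, purify on nickel and run size exclusion, keeping samples of the precipitate and flow-through to locate losses.

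Look for a symmetrical peak at roughly 55–65 kDa, one main band near that size on a non-reducing gel, and two roughly equimolar chains on reduction. Void material or ladders indicate aggregation or scrambled disulfides, while unequal chains call for an anion exchange step. A yield of a few to twenty percent would be reasonable. That pattern establishes a covalent heterodimer, which will probably be functional. Your first binding experiment should confirm this using the cognate peptide–HLA-B*57 against an irrelevant peptide complex, expecting micromolar affinity.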